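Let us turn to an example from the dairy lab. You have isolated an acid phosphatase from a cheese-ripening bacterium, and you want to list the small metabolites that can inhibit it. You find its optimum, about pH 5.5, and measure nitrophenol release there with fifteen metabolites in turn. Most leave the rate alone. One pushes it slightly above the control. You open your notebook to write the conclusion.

Writing "no inhibitors, one activator" could be wrong on both counts. Any of those metabolites, including the activator, might inhibit at pH 8, even though the enzyme is slower there. So assay all fifteen in both acetate at pH 5.5 and Tris at pH 8, allowing the slow reactions more time. Quench with alkali, subtract blanks, and compare each rate with its own buffer's control. Reject a compound only if it inhibits in neither. We have little evidence on how common such switches are, which is why you measure both.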